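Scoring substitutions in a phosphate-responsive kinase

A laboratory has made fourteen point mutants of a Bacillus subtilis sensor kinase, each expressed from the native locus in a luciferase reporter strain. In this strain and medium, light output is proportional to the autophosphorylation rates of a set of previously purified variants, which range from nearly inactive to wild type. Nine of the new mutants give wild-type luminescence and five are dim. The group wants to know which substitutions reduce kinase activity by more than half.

These mutants can be scored from the reporter. Normal output is misleading when residual kinase activity is enough to drive the whole response, and in that case normal-looking mutants must be purified and assayed. Here, known weak variants give proportionally weak light across the range of interest, in the same strain and medium. A kinase that had lost half its activity would be visibly dimmer, so the ordinary analysis applies.

1. Grow the mutants under the established kinase-favoring conditions, alongside wild type and a strain lacking the kinase. Keep the medium, growth phase and expression arrangement unchanged, since the relationship between light and activity was determined with them.

2. Measure luminescence and cell density in at least three independent cultures, and divide light by density to correct for growth.

3. Calculate relative output as (mutant − null)/(wild type − null), using the density-corrected values, and attach a confidence interval.

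4. Confirm that the chosen cutoff of 0.5 lies outside the variation among wild-type cultures.

5. Check receptor abundance in the five dim mutants by immunoblotting. A substitution that prevents the protein from accumulating lowers the signal without revealing anything about catalysis.

6. Classify each mutant. If its interval lies wholly below 0.5 and the receptor is present at normal levels, the residue is important for kinase function. If the interval lies wholly above 0.5, the substitution causes no loss of the size being sought. If it spans 0.5, leave the mutant unresolved and measure more cultures, which helps here because the signal responds to activity.

7. Report the relative outputs together with the existing calibration, so readers can see the basis for the calls.

Provided their intervals clear the cutoff, the nine bright mutants are recorded as retaining more than half of normal activity under these conditions. There is no need to purify them.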